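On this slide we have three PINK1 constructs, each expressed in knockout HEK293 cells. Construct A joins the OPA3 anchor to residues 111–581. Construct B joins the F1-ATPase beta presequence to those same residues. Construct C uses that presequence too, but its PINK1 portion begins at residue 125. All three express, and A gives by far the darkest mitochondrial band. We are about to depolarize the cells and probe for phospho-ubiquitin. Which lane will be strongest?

Many of you will pick A, particularly if you have read that anchored PINK1 recruits Parkin. I would bet on B. An anchored fusion can pile up on mitochondria and give no detectable phospho-ubiquitin or phospho-Parkin, whether or not you depolarize.

So ask first how the protein arrives. B enters the TOM complex, as wild type does. A skips it, and we think that is why it stays quiet. The quality of that encounter matters too. Weaken presequence binding to TOM and activation falls. Use only PINK1's first 34 residues as the leader and you get import without activation.

Then ask where the fragment starts. You need everything from isoleucine 111, because residues 111 to 135 make a predicted helix that rests against the C-terminal extension. C has lost much of it, so expect C to fail.

How would you test this? Keep expression controlled, and add wild type, kinase-dead D384A and matching HSP60 fusions, which separate route from truncation. Give vehicle or ten micromolar CCCP, beginning with three hours. Look for OPA1 cleavage to confirm depolarization, and PINK1 cleavage in untreated cells as evidence of import.

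Now measure three things: mitochondrial PINK1, its serine 228 phosphorylation, and ubiquitin serine 65 phosphorylation. Normalize each to a mitochondrial loading control, and set depolarized wild type to one.

If your controls behave, A should show lots of uncleaved protein without phospho-ubiquitin. A variant that accumulates and autophosphorylates normally but leaves ubiquitin alone probably cannot recognize its substrate. If accumulation drops and both phosphorylation signals vanish, suspect catalysis or the helix interface. Run a blue native gel, where interface mutants lose more of the roughly 700 kilodalton PINK1–TOM complex than kinase-dead protein does.

Please check my bet at the bench. Labs get differing results, and blots of one anchor in one cell background cannot exclude weak activity. Should A light up, titrate it and follow both phosphorylation and Parkin recruitment, since high expression or feedback might exaggerate recruitment.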